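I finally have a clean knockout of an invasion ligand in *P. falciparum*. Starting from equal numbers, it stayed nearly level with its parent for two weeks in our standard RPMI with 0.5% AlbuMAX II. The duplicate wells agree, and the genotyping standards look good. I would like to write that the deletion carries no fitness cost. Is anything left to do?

Yes, repeat the competition in AlbuMAX and 10% non-immune, compatible human serum side by side. A ligand knockout that nearly keeps pace in AlbuMAX can all but disappear within two weeks in serum, although yours may not.

First adapt knockout and parent separately to each medium for two cycles. Mix synchronized rings 1:1 with matched erythrocytes, and measure the knockout fraction p every 48 hours for seven cycles. Fit ln[p/(1−p)] against cycle, take the negative slope as the cost, and test the cycle-by-medium interaction. Restrict your claim to the media tested.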